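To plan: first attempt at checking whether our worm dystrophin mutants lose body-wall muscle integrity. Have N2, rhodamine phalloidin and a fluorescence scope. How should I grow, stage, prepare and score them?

I'll compare aged adults with N2, since dys-1 alone causes little degeneration. If possible, I'll add dys-1; hlh-1(cc561) as a positive control, grown at 15 °C with its own N2.

I'll synchronize by bleaching, grow well fed at 20 °C, and sample adult days 1, 5 and 8, transferring away from progeny. After washing in M9, I'll fix in 4% formaldehyde for 20 minutes, permeabilize in cold acetone for two minutes, rinse, and stain with about 0.2 µM phalloidin for two hours in darkness. Then I'll wash and mount on agarose pads, using cut tips throughout.

At 40x, I'll blindly count missing or fragmented cells in the two clearest quadrants of 30 worms per group, over three replicates. If nothing differs, I'll try swimming or burrowing assays.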